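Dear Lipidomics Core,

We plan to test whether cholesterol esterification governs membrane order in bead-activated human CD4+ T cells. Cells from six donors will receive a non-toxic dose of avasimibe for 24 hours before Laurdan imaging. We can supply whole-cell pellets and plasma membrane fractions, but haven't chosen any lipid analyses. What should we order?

Dear colleagues,

You will be inferring an enzyme's function from a drug response. If the panel covers only that enzyme's substrate and product, anything else the drug changes stays invisible, and the enzyme gets the credit by default.

In your cells, the available evidence, though sparse, is that avasimibe also suppresses glucosylceramide synthase (GCS). Membrane ceramide climbs and hexosylceramide drops, much as with the GCS inhibitor D-PDMP. Whether this shifts Laurdan signals is untested, but you could mistake such a shift for an esterification effect.

Order cholesteryl esters and free cholesterol, plus ceramide and hexosylceramide on the membrane fractions. For each donor, we will divide the treated hexosylceramide/ceramide ratio by the vehicle ratio, which cancels differences in recovery. Results consistently under one suggest GCS suppression.

Please also image and submit cells given eliglustat, a selective GCS inhibitor, and pactimibe, which blocks esterification but spares GCS, dosed to match avasimibe's ester depletion. D-PDMP is too unselective to settle the question. Before crediting esterification, look for pactimibe, but not eliglustat, to reproduce the imaging result, with its sphingolipids unchanged.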